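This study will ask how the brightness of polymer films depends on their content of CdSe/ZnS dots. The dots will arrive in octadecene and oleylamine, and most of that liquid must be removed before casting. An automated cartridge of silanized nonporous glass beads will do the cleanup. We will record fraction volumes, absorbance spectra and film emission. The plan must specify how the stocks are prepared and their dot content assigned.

Film stocks depend on capture, so we will load with methanol, which leaves the oil phase separate and the dots on the beads. We will not rely on ethanol precipitation, whose agglomerates don't visibly adhere to flat slides and have unproven retention in columns. Methanol and then ethanol washes will precede hexane elution. Dot content will come from dilution-corrected first-exciton absorbance times volume. Because capture is established for one formulation, we will first compare feed, waste and product on a small column. If it retains our dots, we will use the cartridge, and otherwise we will centrifuge.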